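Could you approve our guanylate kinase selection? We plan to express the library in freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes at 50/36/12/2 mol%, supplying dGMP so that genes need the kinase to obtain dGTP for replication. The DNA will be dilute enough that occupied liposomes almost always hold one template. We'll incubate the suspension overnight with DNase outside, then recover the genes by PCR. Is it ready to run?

Most people would ask about two genes sharing a liposome, but your dilution covers that. My concern is that you identify successful compartments through a small product while they all sit in one bath. Anything that stays effective after leaving its source can make bystanders score. Cells stained with a mitochondrial dye, for example, release it into unstained neighbours, which then seem to have received mitochondria.

Your donors are the liposomes with good kinases. In this membrane, inactive templates amplify alongside them, probably because nucleotides cross over, charged though they are. You would carry many dead variants into the next round.

So hold the library until you have measured cross-feeding. Make a second membrane with 30 mol% cholesterol, keeping the other lipids in proportion. With each recipe, encapsulate active and inactive controls separately, and incubate replicates alone and combined 1:1 after the last thaw, keeping the DNase. Use specific qPCR to see how much the inactive template gains from company. Expect cholesterol to reduce that gain only partly, and take the recipe with the best enrichment and adequate recovery.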